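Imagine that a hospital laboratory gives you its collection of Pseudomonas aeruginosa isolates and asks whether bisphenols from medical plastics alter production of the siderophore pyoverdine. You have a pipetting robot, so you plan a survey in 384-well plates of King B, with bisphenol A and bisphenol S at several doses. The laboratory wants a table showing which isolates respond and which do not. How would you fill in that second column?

The same compound can leave pyoverdine untouched in one culture system and lower it sharply in another. There is a P. aeruginosa strain in which some plasticizers, at 1 mM, remove roughly a fifth to four-fifths of the pigment in M9 succinate flasks, while King B microplates show nothing. We don't know that bisphenols do this in your isolates, but you have good reason to look.

So take the negatives your conclusions depend on, and grow them again at the survey's highest dose. Put 5 mL of M9 succinate in a 50 mL Erlenmeyer flask, shake it, and run matched solvent controls alongside. Notice that I changed the vessel as well as the medium. Simply giving the robot a different broth may not be enough.

Divide supernatant A405 by culture A580, and compare treated with control. Look at each absorbance too, and at cell-free blanks, because undissolved compound could inflate the denominator.

Head your second column "negative in King B plates," and book the shaker before you call any isolate unresponsive.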